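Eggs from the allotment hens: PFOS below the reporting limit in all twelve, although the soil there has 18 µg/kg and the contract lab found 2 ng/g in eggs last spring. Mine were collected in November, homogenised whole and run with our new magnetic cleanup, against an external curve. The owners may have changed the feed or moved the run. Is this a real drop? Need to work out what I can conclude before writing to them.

You can't call it a real drop yet. My first suspicion is the method, because an external curve corrects for neither cleanup losses nor ion suppression. Amine and carbon sorbents can retain PFOS, and egg phospholipids can suppress its signal. Hens ranging on soil at 18 µg/kg could easily lay eggs at 2 ng/g.

First check that the numbers are comparable. Your reporting limit needs to be well below 2 ng/g, ideally 0.3 or lower. Ask whether the contract lab tested yolk, which holds nearly all the PFOS, since 2 ng/g there is only about 0.6 in whole egg. Check whether they included branched isomers, too.

Then spike your homogenate at 2 ng/g before extraction, spike a finished extract at the equivalent level, and run both in duplicate beside unspiked egg. If only the first is low, you're losing PFOS in the prep, so try less sorbent or switch to weak anion exchange SPE. If your cleanup captures PFOS on amine-coated particles, also analyse any solvent wash you discard, since organic solvent alone may release it. If both spikes are similarly low, suspect suppression and dilute or clean up further. Either way, add carbon-13 labelled PFOS before extraction from now on. If both recover 70 to 120%, your non-detects are credible. The best independent check is to send three or four of your homogenates to the same contract lab.

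A real fall is possible, as egg levels decline within weeks once exposure stops. Ask the owners about changes to the run, feed or birds, and whether the hens were shut in. They may also eat fewer worms in November, so resample in spring before calling any improvement lasting.

For now, I'd write: "We didn't find PFOS above our reporting limit in the November eggs, but we used a new method and are checking that result. Please don't take it as an all-clear yet, and keep following any earlier advice." That caution is warranted because 2 ng/g in whole egg is twice the EU maximum for eggs on sale.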